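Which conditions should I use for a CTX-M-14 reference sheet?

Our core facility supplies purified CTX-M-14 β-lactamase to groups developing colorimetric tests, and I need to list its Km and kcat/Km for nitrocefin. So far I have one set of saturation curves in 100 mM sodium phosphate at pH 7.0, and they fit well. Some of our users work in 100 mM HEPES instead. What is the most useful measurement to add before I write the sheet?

Best answer: Most people would repeat the curve in 100 mM HEPES and take rough agreement as proof that the buffer doesn't matter. That can mislead you, because both buffers moderately inhibit CTX-M-14, with Ki values of about 40 mM for phosphate and 60 mM for HEPES. For competition, Km,app = Km × (1 + [B]/Ki), where [B] is buffer concentration. At 100 mM, either buffer could raise Km around threefold and lower kcat/Km accordingly, while still giving an excellent hyperbola.

The informative experiment varies buffer concentration at constant ionic strength:

1. Prepare both buffers at 10, 20, 50 and 100 mM, adjusted to pH 7.0 at your assay temperature. Include 0.1 mg/mL BSA throughout.
2. Work out I = ½Σcz² for each solution from every ion's concentration c and charge z, remembering the counterions. Bring all of them to the same I with NaCl. Otherwise, you cannot separate a salt effect from inhibition.
3. Measure nitrocefin saturation curves in replicate in each solution.
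4. For each buffer, fit all the curves together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]). Use an extra-sum-of-squares F-test to see whether mixed inhibition fits better.
5. Fit the curves individually too. If Km rises while kcat holds steady, the buffer is competing.
6. Choose a concentration well below the fitted Ki that still holds the pH.

A sensible starting point is 10 mM HEPES with 150 mM NaCl and 0.1 mg/mL BSA, although even that may leave a small bias with your enzyme. The Ki values above are approximate and may shift under your conditions, so rely on your own series. Don't borrow a result from a related enzyme either. KPC-2 is strongly inhibited by phosphate, with a Ki near 7 mM, whereas TEM-1 hardly responds.

List the dilute-buffer constants with the exact recipe, and mark any 100 mM values as apparent.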